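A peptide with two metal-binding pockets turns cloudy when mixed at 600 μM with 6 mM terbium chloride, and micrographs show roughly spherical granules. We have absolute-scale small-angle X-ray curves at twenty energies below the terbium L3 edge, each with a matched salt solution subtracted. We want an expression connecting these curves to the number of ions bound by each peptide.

Resonance arises from all terbium concentrated in a granule, including accumulated salt, which survives blank subtraction. Crediting everything to peptide can inflate binding roughly tenfold.

So let each sphere contain peptide·Tbₓ, TbCl₃ and water. For solute number densities nᵢ, electron counts Zᵢ and volume fractions φᵢ, subtracting displaced water gives Δρ = n₁Z₁ + n₂Z₂ − (φ₁ + φ₂)ρ_water. Counting metal gives m = xn₁ + n₂.

Squaring the amplitude yields nonresonant, cross and resonant terms Δρ²P, ΔρmP and m²P, where P describes the spheres' scattering. Fit them together and report x, since m/n₁ includes salt. Both solutes share P, so bound their densities and fractions plausibly and verify x on washed pellets.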